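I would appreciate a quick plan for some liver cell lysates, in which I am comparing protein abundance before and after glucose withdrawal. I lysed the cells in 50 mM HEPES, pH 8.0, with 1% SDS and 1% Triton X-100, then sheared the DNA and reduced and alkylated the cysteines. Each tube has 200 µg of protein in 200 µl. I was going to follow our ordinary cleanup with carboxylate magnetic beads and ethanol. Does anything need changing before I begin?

Your ordinary procedure is the right one. Doubts about this cleanup, SP3, come up when a redox lysate is held near pH 6, below the range most protocols recommend. People then predict poor binding and raise the pH, although such lysates bind well untouched. Yours is at pH 8.0, already within the customary range, so that question does not arise.

Add 40 µl of beads at 50 µg/µl to each tube and give them five minutes of mixing. Follow with 400 µl of absolute ethanol and five minutes of shaking. After two minutes on the magnetic rack, set the supernatant aside and wash twice in 80% ethanol. Digest the bound protein in 50 mM HEPES, pH 7.7, using trypsin and Lys-C at 1:100 by mass each, and combine the digest with a second elution.

As a routine check, compare the supernatant with a known portion of the input on a gel. Measure the final peptides too, so that you inject equal amounts from both conditions.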